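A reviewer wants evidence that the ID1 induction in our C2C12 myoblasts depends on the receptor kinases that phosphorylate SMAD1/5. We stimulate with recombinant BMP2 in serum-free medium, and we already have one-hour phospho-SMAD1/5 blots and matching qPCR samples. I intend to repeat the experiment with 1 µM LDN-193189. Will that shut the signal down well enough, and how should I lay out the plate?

Yes, that design should work. The time to distrust LDN-193189 alone is when TGF-β drives the phosphorylation. In that setting, part of the signal survives the drug, and removing it takes a low dose of the TGFBR1 inhibitor SB-431542 as well. You are adding BMP2 to serum-free cultures, so your response runs through BMP type I receptors, which LDN-193189 inhibits directly. You can follow the ordinary procedure.

1. Seed wells at equal density for four conditions: vehicle, inhibitor, BMP2 with vehicle, and BMP2 with inhibitor. Prepare parallel sets for protein and RNA, and keep the solvent concentration equal throughout.
2. Move the cells into serum-free medium as before. Add 1 µM LDN-193189 or vehicle about 30 minutes ahead of the ligand, and leave it in during stimulation.
3. Apply your usual BMP2 dose. After one hour, lyse the protein wells on ice in buffer containing phosphatase inhibitors. Collect RNA at the time you used previously.
4. Probe for phospho-SMAD1/5, total SMAD1 and a loading control. Quantify unsaturated exposures and normalize each lane.
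5. Calculate the surviving fraction as (BMP2 with inhibitor − vehicle) / (BMP2 with vehicle − vehicle). It should be close to zero. A slightly negative value can occur if the drug also suppresses basal BMP signaling, which the inhibitor-only well will reveal.
6. Measure ID1 against a stable reference gene, and repeat the experiment on independent cultures.

If a strong band persists, check the inhibitor stock and your dilution first. If the band and the ID1 induction disappear together, you can tell the reviewer that the result supports a requirement for BMP type I receptor kinase activity.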